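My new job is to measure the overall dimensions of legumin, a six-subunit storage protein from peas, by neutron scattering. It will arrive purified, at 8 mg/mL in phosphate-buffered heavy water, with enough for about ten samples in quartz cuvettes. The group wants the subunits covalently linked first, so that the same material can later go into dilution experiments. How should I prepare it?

Whatever I choose, I'll be reporting a natural size from something that has been through a reaction. Soft material can shift while it is being treated, and repeating the preparation just repeats the shift. I'm reminded of sturgeon sperm, whose heads swell in a common quick stain. Shorter staining leaves the tails barely visible, so the way out is another stain. Nobody knows that mechanism, but I too may gain more from choosing the reagent than from tuning the time.

My hexamers could be deformed or joined together, and I would mistake the product for legumin. I'd instinctively reach for 1% formaldehyde, as for cells, but in X-ray work that can aggregate purified proteins and disrupt assemblies within 10 minutes, inflating their size. For this protein in heavy water, that's a suspicion to test.

I'll start with BS³, which at 1-10 mM leaves X-ray curves essentially unchanged for up to an hour. I'll dissolve it fresh, use 1 mM, and quench portions at 10, 30 and 60 minutes with 50 mM Tris, also in heavy water. Each gets a denaturing gel lane and a scattering run with matched background, beside untreated legumin. I'll keep the mildest condition that links the subunits without adding low-angle intensity.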